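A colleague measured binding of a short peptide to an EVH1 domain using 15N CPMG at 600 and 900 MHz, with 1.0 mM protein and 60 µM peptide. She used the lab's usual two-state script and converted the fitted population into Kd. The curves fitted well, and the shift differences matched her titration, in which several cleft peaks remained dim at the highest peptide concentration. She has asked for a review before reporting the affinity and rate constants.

The affinity is not ready to report, because neither good curves nor correct shifts validate the population. The script gives free and bound protein the same R2, whereas the dim cleft peaks suggest exchange among bound conformations, which can raise R2 far beyond the effect of the peptide's mass. The script compensates by lowering the bound fraction, pB, and Kd can end up roughly ten times too large. Evidence for that size is narrow, so she should test her own data as follows.

1. She should reexamine the spectra nearest saturation, allowing for remaining free-bound broadening. If warming restores the peaks, exchange is a likely cause.
2. She should determine Kd from fast-exchanging titration peaks or full lineshapes, under the conditions of the CPMG sample.
3. She should fix pB = [S − √(S² − 4PL)]/(2P), with S = P + L + Kd, P = 1.0 mM and L = 0.060 mM.
4. She should refit both fields with the Bloch-McConnell equations, giving each state its own R2 per residue and field, with one overall kex and one |Δω| in ppm per residue. Together with fixing pB, this is the essential change.
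5. She should obtain koff = (1 − pB)kex and kon = koff/Kd, then repeat the fit over the uncertainties in Kd, P and L.

The new fit should be at least as good, although χ² may barely improve. It should retain the shift agreement and assign high bound R2 values to the dim peaks. Its agreement with the titration Kd is built in, so the informative comparison uses her original estimate, (1 − pB)(L/pB − P), with the floated pB.

She should report both off rates, since theory suggests the original kex absorbs the R2 difference. The bound R2 values are effective quantities that can also absorb concentration errors. Describing the bound conformations would take more data and at least three states.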